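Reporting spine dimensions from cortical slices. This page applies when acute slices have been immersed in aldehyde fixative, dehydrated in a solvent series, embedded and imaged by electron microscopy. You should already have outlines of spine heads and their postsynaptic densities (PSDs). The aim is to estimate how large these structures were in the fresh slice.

1. Give heads and PSDs separate correction factors. Processing can reduce head diameter by roughly a fifth without altering PSDs, so no single factor restores both.
2. High-pressure freeze and freeze-substitute some tissue from the same animals as a reference. Freeze within minutes, and match layer, resin and orientation so that differences reflect processing.
3. Trace about 300 random profiles per preparation, recording head area and curved PSD length. Require a PSD, a facing vesicle-filled bouton and no mitochondria, to exclude shafts.
4. Choose the multiplier k for fixed head areas that minimizes χ² against frozen areas. Assuming isotropic shrinkage, scale head lengths by S = √k, areas by S² and volumes by S³. Assess PSDs independently.
5. Until that is done, use 1.22, 1.49 and 1.81 respectively for heads, and 1 for PSDs. Keep the head factor away from necks, which may be thinner in frozen tissue.
6. Confirm that the distributions overlap throughout and that animals agree. The defaults rest on limited evidence from young mouse slices, results differ between labs, and perfused tissue may need no head correction.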